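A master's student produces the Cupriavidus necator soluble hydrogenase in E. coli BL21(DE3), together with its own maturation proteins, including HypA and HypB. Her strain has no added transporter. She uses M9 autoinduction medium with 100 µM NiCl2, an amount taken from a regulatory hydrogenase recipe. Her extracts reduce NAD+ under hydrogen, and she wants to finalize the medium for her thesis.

**Does the borrowed dose carry over?**

Not reliably. IPTG-induced regulatory hydrogenase can gain activity up to 100 µM, even with a permease. Her system usually needs just 1 µM, and 25–100 µM adds nothing or lowers activity. Nobody knows why they differ.

**How should she choose?**

Because labs disagree, she should test 0, 0.3, 1, 5, 25, 100 and 500 µM in triplicate, record growth, and keep the lowest dose giving maximal specific activity.

**Could extra nickel replace a permease?**

Not for her enzyme, although it partly compensates for missing HypA and HypB.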